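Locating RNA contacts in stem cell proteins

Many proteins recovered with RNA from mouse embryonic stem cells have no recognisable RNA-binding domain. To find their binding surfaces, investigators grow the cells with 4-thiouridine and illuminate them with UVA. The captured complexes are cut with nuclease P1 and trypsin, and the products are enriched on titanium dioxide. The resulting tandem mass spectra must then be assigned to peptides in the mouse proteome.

A conventional search finds only the adducts it is given. Even the shortest list should therefore contain two forms of 4-thio-UMP that have lost H₂S: the monophosphate, +306.0253 Da, and the diphosphate, +385.9916 Da. Enzyme specificity predicts only the former, since P1 generates 5′-monophosphates. Yet the latter can be the most frequent product, and listing intact dinucleotides does not capture it. Its predominance is known only from yeast, so establish the distribution in mouse material with a broad pilot search.

Define the adducts as cleavable and unrestricted by residue. Allow at least two missed cleavages, because most crosslinked peptides are incompletely cut, and omit protein phosphorylation.

Precursor mass cannot reveal whether the second phosphate belongs to the nucleotide or the peptide. Lambda phosphatase distinguishes them because it strongly prefers proteins. When treatment depletes ordinary phosphopeptides and leaves the diphosphate dominant, the nucleotide is the likely carrier. Loss of both suggests phosphopeptides. This reasoning applies to the population, and any single assignment also requires fragments showing unphosphorylated serine, threonine and tyrosine.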